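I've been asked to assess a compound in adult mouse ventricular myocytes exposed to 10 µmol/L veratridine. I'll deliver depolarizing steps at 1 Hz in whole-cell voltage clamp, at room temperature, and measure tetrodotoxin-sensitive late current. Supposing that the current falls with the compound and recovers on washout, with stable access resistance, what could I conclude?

A strong stimulus in a repeatedly activated cell makes me wonder about cumulative effects, which can overwhelm a system at unexpectedly low doses. Intact, paced mouse myocytes can fire extra calcium transients at just 20 nmol/L veratridine and overload irreversibly at higher doses, probably through longer depolarizations and mounting sodium.

But that route needs voltage and internal sodium to be free to change. In my cells the amplifier sets one and the pipette dialyzes the other. I am also measuring the channels themselves, so I need plenty of them modified. These are the conditions that micromolar doses are meant for.

I'll keep 10 µmol/L. A reversible fall would mean that the compound inhibits veratridine-induced late sodium current.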